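It is easy to read two negative stains of a flagged blood culture as proof that nothing is there. Yeasts can nevertheless grow from such bottles, possibly because their scattered or clumped cells never reach the slide. A second stain still depends on what a small drop happens to contain.

Bacterial taxonomists can be similarly reassured when several tree-building programs give a sequence the same genus. If every program receives a slightly misaligned reference set, each inherits its mistakes. In both fields, the second opinion is exposed to whatever spoiled the first. We look for such dependencies when users bring us requests like this one.

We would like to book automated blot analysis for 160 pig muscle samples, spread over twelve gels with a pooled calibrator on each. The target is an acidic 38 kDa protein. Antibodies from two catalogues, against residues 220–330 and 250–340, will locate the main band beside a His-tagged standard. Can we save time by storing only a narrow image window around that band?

The eighty residues common to these immunogens are the counterpart of the shared alignment, and could give both antibodies the same cross-reaction. The narrow window would act like the sampled drop, since nothing outside it could ever be found. We do not know that pig muscle contains such an off-target, but if it does, you could archive 160 measurements of it and discard your own protein's signal.

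Please store whole lanes. A strong band can satisfy two suppliers' antibodies and match a tagged standard while the genuine protein lies faintly below, because tags can slow migration out of proportion to their mass. Book a validation session first, bringing an N-terminal antibody, untagged expressed protein, and control and knockdown pig muscle cells with depletion confirmed. We will load the lysates equally beside your tissue and test each candidate with all three antibodies. We will then set the analysis window on the band that weakens with all of them and matches the untagged protein.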